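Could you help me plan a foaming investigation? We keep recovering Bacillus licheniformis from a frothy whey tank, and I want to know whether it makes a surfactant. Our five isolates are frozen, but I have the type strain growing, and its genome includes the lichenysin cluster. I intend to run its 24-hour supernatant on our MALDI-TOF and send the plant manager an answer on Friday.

A quick negative could wrongly clear your isolates, because the type strain can lack detectable lichenysin despite having the genes. Thaw all five and grow them beside a verified lichenysin producer, using several media and harvest times. Measure surface extracts and supernatants separately. Some lipopeptides, notably pumilacidins, remain largely cell-bound, while broth commonly shows bacillibactin. Assign lichenysin isolate by isolate, checking adducts and fragments. If the producer works, protein fingerprinting confirms identity and an isolate stays negative throughout, tell the manager it was not detected under those conditions.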